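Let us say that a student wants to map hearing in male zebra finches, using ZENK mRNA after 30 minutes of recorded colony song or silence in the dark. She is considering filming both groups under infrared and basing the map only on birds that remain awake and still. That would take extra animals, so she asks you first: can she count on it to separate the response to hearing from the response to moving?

Yes, for these birds she can. Think about what happens if she skips it. The song comes on, some males may start hopping despite the darkness, and hopping switches on ZENK next to the song nuclei. She subtracts her quiet controls and publishes movement areas as part of the auditory system.

Now take only the listeners that sat still. They keep their auditory induction, while most movement areas show no detectable increase. I say most, and you should remember that parts of the posterior lateral nidopallium and adjacent ventral mesopallium respond to both hearing and movement. If those rise in still listeners, they belong on her map.

There is a price. She uses more birds, and those she keeps may be the less responsive ones. Nobody has established a numerical definition of stillness either, so she must choose one, use it for both groups, and score the videos before the sections.

Tell her to go ahead, size the groups from a filmed pilot, compare still with still, and report the hoppers separately.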